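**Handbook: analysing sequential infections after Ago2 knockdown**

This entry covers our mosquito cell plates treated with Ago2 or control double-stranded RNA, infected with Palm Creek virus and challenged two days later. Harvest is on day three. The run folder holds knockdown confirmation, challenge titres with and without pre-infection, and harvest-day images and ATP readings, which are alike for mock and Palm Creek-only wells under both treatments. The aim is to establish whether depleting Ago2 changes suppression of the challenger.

1. **Use the standard comparison for these plates.** It fails when the first virus harms RNAi-deficient cells, because poor hosts mimic exclusion. Our images and ATP readings show healthy cells under both treatments at harvest, so that cause is absent.
2. **Calculate log10(challenge-only titre / pre-infected titre) within each treatment.** Separate baselines account for any direct effect of knockdown on the challenger.
3. **Flag titres near the detection limit.** The assay floor can make different effects look equal.
4. **Compare treatments across independent runs, with a confidence interval.** Reduced exclusion after knockdown supports a contribution from Ago2. Closely similar exclusion means that this degree of depletion leaves it intact, although residual protein may still function.
5. **Report 100 × infected ATP signal / mock ATP signal for each treatment.** This shows readers why the titres can be taken at face value.
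6. **State the harvest day with the conclusion.** The existing readings cover this schedule, whereas a longer one would need its own because injury can appear late.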